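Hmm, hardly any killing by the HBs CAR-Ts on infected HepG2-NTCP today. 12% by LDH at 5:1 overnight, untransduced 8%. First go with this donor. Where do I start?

Start with the targets. My best bet is too few infected cells or too little surface HBsAg, since HepG2-NTCP infection is often patchy and LDH dilutes the killing of a minority into background. Treat 12% versus 8% as no clear specific killing. Stain a spare well for HBcAg and check supernatant HBeAg. If infection is low, check NTCP expression, raise the inoculum with 4% PEG 8000, maintain in about 2% DMSO and wait at least seven days. Wash before coculture to remove DMSO and soluble HBsAg.

Next, check this donor's viability and CAR expression. At 20% CAR-positive, your 5:1 is really 1:1, so dose by CAR-positive cells. Overnight may also simply be too short.

The quickest check is IFN-γ in today's supernatant, if you have any left. No signal points to antigen or effectors. A clear CAR-specific signal shows the cells respond, but not necessarily to infected cells, since HBsAg on virions and subviral particles released after washing may also trigger the CAR.

Next time, run infected and uninfected cells alongside an HBsAg-expressing line or HBsAg-coated wells, ideally with a proven donor. Try 1:1, 5:1 and 10:1, reading at 24, 48 and 72 hours. Include effector-only wells, because dying T cells release LDH too. If only this donor fails on the positive control, remake the cells. If they activate but LDH stays flat, switch to impedance or count the loss of HBcAg-positive cells. If there is still no killing, stain unpermeabilised targets for surface HBsAg and test CAR and untransduced cells on purified particles without targets.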